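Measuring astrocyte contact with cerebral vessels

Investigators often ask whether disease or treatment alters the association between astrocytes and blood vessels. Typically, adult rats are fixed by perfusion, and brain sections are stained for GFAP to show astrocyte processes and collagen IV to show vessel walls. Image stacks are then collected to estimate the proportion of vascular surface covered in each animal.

Define that surface with an independent vessel label. Collagen IV staining is often weak or absent on the segments richest in GFAP, even in healthy rats after pepsin retrieval, so relying on it tends to underestimate coverage. Because supporting observations are few, compare the two outlines in your own tissue.

The replacement must be continuous and must preserve GFAP staining. In mice, tomato lectin may label incompletely, while fluorescent gelatin perfusion may lower GFAP-positive area. After validation, express coverage as the percentage of independently labeled surface within a fixed distance of GFAP.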